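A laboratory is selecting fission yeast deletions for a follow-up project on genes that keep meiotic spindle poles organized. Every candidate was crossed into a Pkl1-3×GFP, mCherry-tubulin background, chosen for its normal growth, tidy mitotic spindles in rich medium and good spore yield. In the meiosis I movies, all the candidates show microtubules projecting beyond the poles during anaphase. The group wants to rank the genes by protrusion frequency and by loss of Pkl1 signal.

**1. What should be suspected before any gene is ranked?**

The shared tag could explain the phenotype. Pkl1-3×GFP alone can cause anaphase protrusions in practically all meiosis I cells, along with an extended metaphase on a shortened spindle. Rich-medium mitosis can conceal this partial loss of function, and spores usually form anyway.

**2. Which comparison separates gene, tag and medium?**

Image the background strain and the deletions, each with and without the tag, in rich-medium mitosis, mating-pad mitosis and meiosis I. Take stacks every minute until breakdown, for about 20 cells per group. Count protrusions directly, and compare timing, length and velocity within assembly, metaphase and anaphase. Rank deletions by their excess protrusions over wild type when Pkl1 is untagged.

**3. Can Pkl1 brightness still inform the choice?**

It can, within a phase the tag leaves unchanged. Try late assembly, one minute before length plateaus, after verifying it for each genotype. Divide integrated GFP by integrated tubulin, using background-subtracted line scans of sum projections. These values may differ from native Pkl1 levels.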